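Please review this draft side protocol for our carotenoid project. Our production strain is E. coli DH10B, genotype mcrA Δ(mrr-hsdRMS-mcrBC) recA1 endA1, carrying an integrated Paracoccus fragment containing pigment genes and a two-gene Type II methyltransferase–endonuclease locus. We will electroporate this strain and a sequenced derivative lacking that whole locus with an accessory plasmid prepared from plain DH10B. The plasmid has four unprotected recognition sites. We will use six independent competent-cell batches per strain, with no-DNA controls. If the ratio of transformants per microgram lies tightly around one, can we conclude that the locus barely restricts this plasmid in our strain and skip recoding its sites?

A transformation assay detects restriction when the incoming DNA is double-stranded, carries unprotected sites and must survive intact to give a colony. Your design meets those conditions. Electroporation delivers duplex plasmid, and plain DH10B lacks the Paracoccus methyltransferase. It does have Dam and Dcm, which can block some enzymes at overlapping sites, but you specify that all four sites are unprotected. An effective Type II system should therefore cut the yield substantially.

The comparison also needs the locus to be the only relevant difference between recipients. The host's own restriction systems are disabled in both, and your derivative is sequenced. Unequal competence could in principle conceal restriction, but the production strain would need an advantage that almost exactly cancelled its losses across six independent batches. That is an implausible explanation for a tight ratio near one. The no-DNA controls cover background resistance. Saturating amounts of plasmid could compress a modest difference, but the small inputs normally used to measure transformants per microgram avoid that.

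The locus is outside its native host, so its promoters may work poorly and the endonuclease may be scarce or inactive. That would matter if you were claiming that the system does not restrict in Paracoccus. Your claim concerns this plasmid in this production strain, and poor expression would simply be one reason it is true. The same holds if the methyltransferase protects incoming DNA before the endonuclease reaches it. Nor is cutting likely to emerge after establishment, since a cell with active endonuclease must already methylate well enough to protect its chromosome, and the resident plasmid will receive the same protection.

You are measuring the very operation that recoding would be meant to improve, so run the protocol as drafted. If the ratio lies tightly around one, the risk of meaningful restriction under these conditions is small, and you can skip recoding.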